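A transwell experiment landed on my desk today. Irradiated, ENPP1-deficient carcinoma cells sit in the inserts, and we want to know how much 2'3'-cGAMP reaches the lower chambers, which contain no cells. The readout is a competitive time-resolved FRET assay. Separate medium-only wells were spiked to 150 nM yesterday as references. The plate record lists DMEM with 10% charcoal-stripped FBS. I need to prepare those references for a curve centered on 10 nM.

Each signal reflects the cGAMP that entered the medium, less whatever enzymes destroyed before sampling. Normal FBS contributes ENPP1, but stripped FBS can lack that activity even though charcoal leaves most protein behind. I therefore expect yesterday's spikes to be largely intact and will dilute them 150 / 10 = 15-fold. Reading them neat would probably saturate the assay. Nor will I inflate the chamber values for presumed decay. This stability is known from just one product, so I'll check that the overnight references roughly match a fresh spike.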